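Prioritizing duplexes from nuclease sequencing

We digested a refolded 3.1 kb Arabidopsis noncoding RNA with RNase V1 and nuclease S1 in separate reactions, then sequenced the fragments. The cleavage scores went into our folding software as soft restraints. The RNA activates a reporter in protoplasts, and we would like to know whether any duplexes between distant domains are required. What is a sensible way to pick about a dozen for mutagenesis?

Best answer: Cleavage scores mostly report the most abundant conformation in the digest. A duplex that closes only occasionally, or with help from a plant protein, may show strong S1 cutting, or V1 cutting from a rival local stem. Restraints can then steer the software away from it, however many structures you request.

So make a second prediction from sequence alone. For both predictions, include every nucleotide, permit pairs at any distance and sample alternatives. Separate the distant duplexes into restrained-only, unrestrained-only and common sets, and take about four of the most probable from each. Resist crossing off unrestrained-only entries because S1 cuts them or a nearby partner is available. Doing so would reintroduce the bias.

In protoplasts, compare mutations in either strand with the combination that repairs the duplex. Scale activities to wild type. Pairing is supported when the combination clearly outperforms both individual mutants and their multiplied activities.

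This reasoning carries over from limited experience with SHAPE, so check which sets actually yield rescue before expanding your screen.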